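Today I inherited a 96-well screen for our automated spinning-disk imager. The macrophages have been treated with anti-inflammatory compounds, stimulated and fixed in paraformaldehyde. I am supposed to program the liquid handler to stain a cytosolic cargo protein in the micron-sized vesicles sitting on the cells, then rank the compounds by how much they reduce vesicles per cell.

I could mistake stripping for inhibition here. Even 0.004% Triton X-100 with 0.01% SDS can dislodge these vesicles, so the usual 0.1% Triton is out. I'll program 0.0006% Triton with 0.0015% SDS in PBS for 8 minutes at room temperature, then one slow wash against the wall, with no shaking or further detergent.

I may still lose half, so every well will understate its starting number. The recipe isn't established for robotic handling, so I'll first check retention in control and treated wells using brightfield counts before and after staining.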